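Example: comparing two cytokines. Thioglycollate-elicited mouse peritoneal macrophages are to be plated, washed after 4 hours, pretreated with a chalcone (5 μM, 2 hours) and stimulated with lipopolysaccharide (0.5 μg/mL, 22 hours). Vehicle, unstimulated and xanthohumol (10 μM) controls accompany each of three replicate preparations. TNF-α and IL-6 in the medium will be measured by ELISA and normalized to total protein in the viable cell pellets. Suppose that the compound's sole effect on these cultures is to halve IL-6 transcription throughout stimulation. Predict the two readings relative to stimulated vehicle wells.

The straightforward prediction is that IL-6 falls to about half of the stimulated vehicle value while TNF-α is unchanged. IL-6 is made largely from new transcripts after lipopolysaccharide is added, and the compound is present beforehand. With message stability, translation and secretion unaffected, half the transcription gives roughly half the protein accumulated over 22 hours.

A chalcone that injured macrophages during the 24-hour exposure could also lower cytokine release and imitate an anti-inflammatory action. That would require a second effect, however, and here reduced IL-6 transcription is the only one. Cell survival and pellet protein will therefore match the vehicle wells, leaving the ratios unchanged by normalization. General injury would also tend to lower both cytokines together. Nor should the loss of some IL-6 appreciably alter TNF-α, much of which is released in the first few hours.

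The prediction holds: normalized IL-6 should read about 50% of stimulated vehicle, and normalized TNF-α about 100%.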